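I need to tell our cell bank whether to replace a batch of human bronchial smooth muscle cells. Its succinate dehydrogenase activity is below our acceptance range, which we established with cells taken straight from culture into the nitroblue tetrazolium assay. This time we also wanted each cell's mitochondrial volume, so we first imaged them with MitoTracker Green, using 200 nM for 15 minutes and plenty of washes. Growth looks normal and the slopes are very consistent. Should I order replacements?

Most people would first repeat the run with extra washes, but that could simply reproduce the low reading. MitoTracker Green can diminish this activity however carefully you rinse, even when the mixture contains an artificial electron carrier. Your acceptance range describes unstained cells, so hold the order.

Assay unlabelled sister cultures exactly as you did when setting the range, with stained sisters alongside. Measure 20–30 cells per group, fit the linear rise at 570 nm over roughly eight minutes and subtract the slope without succinate. Judge the batch on the unlabelled result alone. If it passes, keep the batch. If it remains low, the shortfall needs another explanation and replacement may be justified.

The gap between groups estimates the dye's effect in your hands. That matters because the effect is only thinly documented and has no standard correction.

When you next need both measurements from one cell, transduce with matrix-targeted GFP, which should leave activity intact, and confirm this against unlabelled cells. Establish a separate volume baseline, since GFP gives higher densities than MitoTracker.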